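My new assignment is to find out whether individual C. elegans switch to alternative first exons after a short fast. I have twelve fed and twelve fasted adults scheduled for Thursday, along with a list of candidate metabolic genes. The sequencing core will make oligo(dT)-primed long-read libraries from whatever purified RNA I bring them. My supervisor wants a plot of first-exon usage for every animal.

Ordinarily I would digest each worm in warm detergent and proteinase K, but that can fragment RNA, separating first exons from the tails being primed. The yield would look fine, and subsequent shearing and cleanup would mend nothing. I will instead bead-mill intact worms immediately in RLT with 1% beta-mercaptoethanol, skipping digestion entirely, and then column-purify. That should recover a similar amount of essentially unbroken RNA. Since integrity is not established for lone worms, I will check pilot pools by capillary electrophoresis and examine each library's 5′ coverage before plotting.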